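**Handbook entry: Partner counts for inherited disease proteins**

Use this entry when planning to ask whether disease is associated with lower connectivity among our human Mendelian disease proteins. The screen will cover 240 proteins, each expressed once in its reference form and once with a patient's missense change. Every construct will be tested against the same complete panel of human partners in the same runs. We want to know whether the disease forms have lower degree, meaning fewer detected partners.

Functional composition distorts network comparisons when disease genes are set against different genes, such as a random sample with another mix of biological processes. Here each protein is compared with its own reference form, so both groups contain exactly the same genes. Their annotations and histories of study are identical, and the ordinary paired analysis is right.

1. Call interactions with the same scoring threshold for both forms, so that a partner means the same thing on each side.
2. Count the partners of each construct. Because the panel is fixed, every construct has the same number of opportunities to score.
3. Subtract the reference degree from the variant degree for each protein. This removes the large baseline differences between proteins.
4. Apply a paired sign test to the differences, since partner counts are skewed and a few hubs would dominate an average.

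Report the median change, the numbers of proteins gaining and losing partners, and the paired p-value as the effect of these variants on degree in this assay.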